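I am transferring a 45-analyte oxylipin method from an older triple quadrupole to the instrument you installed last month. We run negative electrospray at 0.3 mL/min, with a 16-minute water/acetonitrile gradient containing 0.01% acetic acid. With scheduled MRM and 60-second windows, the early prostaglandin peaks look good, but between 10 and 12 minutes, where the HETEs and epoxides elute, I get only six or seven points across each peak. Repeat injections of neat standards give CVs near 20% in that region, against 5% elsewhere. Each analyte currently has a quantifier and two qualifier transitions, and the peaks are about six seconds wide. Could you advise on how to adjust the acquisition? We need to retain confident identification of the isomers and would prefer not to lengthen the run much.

The likeliest cause is too many overlapping transitions at 10 to 12 minutes. Six or seven points across six seconds implies a cycle time near one second, and you want 0.4 to 0.5 seconds for 12 to 15 points. Shortening the cycle alone would squeeze dwell times, so reduce the overlap too.

- Narrow the windows in that region to about 30 seconds, after updating retention times on the new system. Check first that drift across a batch stays within about five seconds.

- Keep the quantifier and the best qualifier for each analyte. Retain the third transition only where it distinguishes isomers, or acquire it by triggered MRM if available.

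- Set the target cycle to 0.45 seconds and aim for dwell times of at least 5 to 10 ms. For example, 36 concurrent transitions at 10 ms plus a 2 ms pause take 0.43 seconds. Check that a long pause or fixed dwell was not carried over from the old method.

Favor position-specific fragments over shared water or carbon dioxide losses. Pairs such as 12-HETE and 11,12-EET, or 15-HETE and 14,15-EET, share fragments, so they still need chromatographic separation and retention times matched to standards. Re-establish the ion ratios on this instrument.

The quickest test is six injections of a mid-level standard, monitoring only three or four affected analytes. If CVs fall to about 5%, acquisition is the cause. If they stay high with weak signals, reoptimize collision energies and source temperature. If areas vary together or decline with time, suspect adsorption or poor solubility of these more hydrophobic compounds, and try fresh standards in at least 50% methanol in glass inserts.

Should the region remain crowded, flatten the gradient there and recover the time from an empty stretch, keeping the full re-equilibration. Before running samples, confirm at least 12 points per peak, CVs below about 10% and usable qualifiers in your lowest calibrator.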